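A polymer physicist might reasonably assume that a film flattening gently on a nonstick coating barely slides. Long chains can slide enough to dominate the flow, however. A model that forbids sliding still matches the profile, by making the viscosity several times too low. In general, a contribution left out of a model gets credited to one left in.

**Worked case**

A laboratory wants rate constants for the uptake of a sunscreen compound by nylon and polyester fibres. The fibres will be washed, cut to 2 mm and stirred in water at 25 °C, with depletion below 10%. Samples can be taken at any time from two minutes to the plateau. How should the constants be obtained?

The choice of equation will decide which contributions are allowed to exist. The customary exponential through zero excludes the extra flux that occurs while diffusion layers build inside a polymer. That flux corresponds to the sliding, and the rate constant k to the film's apparent ease of flow. For plastic particles, k can emerge about ten times too high despite a close fit. Fibres should be suspected too, and unequal errors could put nylon and polyester in the wrong order.

The physicist can calibrate viscosity on bare silicon, where sliding is negligible. No equivalent control is available here, so the curve itself must separate the contributions. Sample closely from two minutes onward, discard (0,0), and fit q = qe − (qe − q0)exp(−kt) with q0 free. Compare this with the fit through zero. A substantial q0 and a smaller k would support the suspicion. In that event, use the free-intercept constants provisionally, and model the transient explicitly, adapting any spherical formulas to cylinders.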